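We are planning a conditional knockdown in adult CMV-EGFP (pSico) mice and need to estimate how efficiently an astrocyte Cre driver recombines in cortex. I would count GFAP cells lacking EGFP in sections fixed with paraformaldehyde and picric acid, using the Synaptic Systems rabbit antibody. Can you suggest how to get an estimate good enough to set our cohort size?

An astrocyte can look blank because Cre removed its reporter or because the stain missed it. In these sections, routine staining leaves even unrecombined astrocytes faint beside bright neurons, so you could overestimate recombination. Heating makes their signal much stronger.

Before the primaries, treat sections at 80°C for 15 minutes in 0.1 M Tris, pH 8.0, with 50 mM glycine. Process Cre-positive, Cre-negative and transgene-negative tissue together and image it identically, with the last setting your threshold. Size the cohort from the drop in positive astrocytes relative to the heated Cre-negative sections.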